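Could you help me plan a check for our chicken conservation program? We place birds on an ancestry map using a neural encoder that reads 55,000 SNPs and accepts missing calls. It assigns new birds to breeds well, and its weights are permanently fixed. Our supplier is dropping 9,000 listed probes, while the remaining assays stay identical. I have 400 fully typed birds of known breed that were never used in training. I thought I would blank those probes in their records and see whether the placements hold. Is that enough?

A hasty report of overall accuracy could miss one rare breed being displaced, so examine the results by breed. Otherwise, blanking is the right approach.

Masking alone causes trouble when it supplies the pairs used to train a contrastive ancestry encoder. The network may learn to match exact individual fingerprints, and unflagged allele flips generally make a better main augmentation. Your weights are fixed, so these records cannot teach the network anything. You are simulating an array that loses known probes and reads the rest as before. Adding flips would introduce errors that the new array does not make and could lead you to reject a usable product.

I would proceed as follows.

1. Decide beforehand how much loss of accuracy the program can accept, both overall and for priority breeds.
2. Run the 400 complete records through the encoder. Save their coordinates and assign breeds with your normal rule, such as a vote among the three nearest training birds.
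3. Set exactly the 9,000 discontinued markers to missing in every record. Use the encoder's missing state, since a genotype of zero is a real call. Preserve marker order and all other values.
4. Embed these records and assign them against the same reference birds.
5. Compare each bird with itself. Count assignments that change from right to wrong and from wrong to right, and report uncertainty, particularly for breeds with few birds.
6. Measure movement in the encoder's own coordinates, because a flat map can distort distances. Look for a shared drift or a cluster of blanked records from unrelated breeds.
7. When the revised array arrives, retype a few of these birds to confirm that real records behave like the simulated ones.

If accuracy stays within your tolerance and the birds still group by breed, carry on with the existing encoder.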